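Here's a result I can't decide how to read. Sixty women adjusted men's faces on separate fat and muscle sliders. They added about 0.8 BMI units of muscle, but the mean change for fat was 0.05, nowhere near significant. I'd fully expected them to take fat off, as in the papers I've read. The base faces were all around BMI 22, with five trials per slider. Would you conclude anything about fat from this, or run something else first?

My best bet is that your faces already had about the preferred amount of fat for the way you displayed them. People only remove fat if the face starts above their ideal, and that ideal can depend on format. Women tend to slim a man of BMI 22 by about a unit in frontal photographs, but may leave him unchanged in 3D with front and half-profile views. Check whether those papers used a different format, heavier men, or women. For now, I'd conclude only that there was little average change from this baseline in this format, and give the confidence interval, allowing for variation among both raters and faces.

Look at the raw fat settings first. A tight cluster near zero, reached from random starting positions, supports a real preference. Settings that follow the start or scatter across the range suggest that the transform was hard to see or was ignored. Consistent adders and removers would mean that opposing tastes cancelled. If the slider always started at zero, you can't separate satisfaction from leaving it alone.

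Before claiming an optimum, I'd run a short follow-up with about fifteen faces spanning BMI 19 to 28, random starts and equal BMI ranges on both sliders. If I'm right, women will add fat to the lean faces and remove it from the heavy ones, and the zero crossing estimates the preferred level. Add a few trials asking which of two fat levels looks heavier, so you'll know whether a flat result means the transform needs strengthening. If yours were 3D, have the same raters also adjust frontal photographs of the same men in randomised blocks, since the format difference may not hold for every face set.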